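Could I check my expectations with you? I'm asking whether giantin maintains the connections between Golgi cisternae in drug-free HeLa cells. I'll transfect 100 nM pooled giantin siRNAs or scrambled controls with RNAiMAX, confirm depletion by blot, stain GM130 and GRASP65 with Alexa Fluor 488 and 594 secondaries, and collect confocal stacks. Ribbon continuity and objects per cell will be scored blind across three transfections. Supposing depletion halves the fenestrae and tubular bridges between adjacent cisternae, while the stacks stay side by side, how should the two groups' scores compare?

Let's draw two neighbouring stacks and put a scale on them. Fenestrae and tubular bridges are tens of nanometres across, whereas our confocal resolves roughly 200–250 nm laterally and 500 nm or more axially. Now we erase half the bridges and fenestrae, leave the stacks where they are, and blur both drawings. We get essentially the same continuous ribbon.

For our object count to rise, gaps would have to open to around the resolution limit or beyond, and stacks that stay side by side give us little of that. The second colour does not help, because GM130 and GRASP65 are binding partners on the cis face and report much the same outline. The blot confirms depletion but says nothing about our ability to see its effect.

We should therefore expect similar continuity scores and objects per cell in both groups, despite a real loss of connections. That result would show only that gross ribbon organisation survives depletion. To answer our question, we need electron tomography or FIB-SEM to count fenestrae and bridges. We can complement this with FRAP of a mobile Golgi membrane enzyme, where fewer lateral connections should slow recovery, although changes in fenestration also affect diffusion.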